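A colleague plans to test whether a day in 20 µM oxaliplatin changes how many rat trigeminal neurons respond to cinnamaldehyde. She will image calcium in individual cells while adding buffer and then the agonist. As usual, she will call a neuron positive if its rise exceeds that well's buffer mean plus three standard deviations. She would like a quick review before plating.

I would change the scoring. In one human iPSC-derived nociceptor line, this exposure makes some cells respond to buffer, raising the threshold and concealing any agonist responses below it. Rat neurons need checking for the same behavior. She should preset a ceiling between untreated buffer noise and clear cinnamaldehyde responses. This is a usable fix, although its gain in true responders is uncertain. If real buffer transients raise her thresholds, she should use the lower of threshold and ceiling, report cells exceeding the ceiling after buffer separately, and compare groups with and without them.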